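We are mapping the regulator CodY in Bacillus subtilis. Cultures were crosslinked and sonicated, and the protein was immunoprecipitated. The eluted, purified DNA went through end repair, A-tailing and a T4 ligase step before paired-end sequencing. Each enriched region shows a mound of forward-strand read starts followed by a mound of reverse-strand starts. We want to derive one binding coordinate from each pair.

A fragment is recovered because it spans the crosslink at x. If its breakpoints lie a bases left and b bases right, its forward 5′ end is x − a and its reverse end is x + b. With similar shearing on both sides, the two modes are x − d/2 and x + d/2, where d is their separation. On-bead Tn5 tagmentation would spoil this argument by putting both strands' ends on both sides. Here, adapters were ligated to the sonicated ends, so the usual estimate holds: x = (forward mode + reverse mode)/2.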